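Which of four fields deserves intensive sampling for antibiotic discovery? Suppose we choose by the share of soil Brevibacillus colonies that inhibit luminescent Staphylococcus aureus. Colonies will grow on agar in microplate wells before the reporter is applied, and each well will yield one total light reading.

A reading equals background plus central light plus edge light. A hit must reach background (at most the blank mean plus four standard deviations), so both regions must darken. In agar overlays, some potent producers spare the edge, conceivably through poor antibiotic diffusion. Their wells can score negative, making a rich field look poor.

Broth markedly reduces misclassification with S. aureus, though hardly with Escherichia coli Xen14, so new pairings require comparing both formats on known strains. Here, apply the reporter in broth, retest hits independently, allowing for about half failing, and rank fields by their confirmed share.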